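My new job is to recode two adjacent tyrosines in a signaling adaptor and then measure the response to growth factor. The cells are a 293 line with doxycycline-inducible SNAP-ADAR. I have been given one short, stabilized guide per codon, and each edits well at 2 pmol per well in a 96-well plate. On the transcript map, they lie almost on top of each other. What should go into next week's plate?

My first thought was to deliver one guide on Tuesday and the other on Wednesday. But my worry assumes that a guide stays parked on its target. These apparently let go and leave the edit behind, so I will start with both together.

I will induce 24 hours ahead and keep doxycycline present. Then I will reverse-transfect 50,000 cells per well with one mix containing 2 pmol of each guide, in a final 150 µL. I won't add extra, because both draw on one pool of covalently bound enzyme. I will repeat the transfection at 48 hours and stimulate at about 72, adjusting if the old adaptor lingers.

Brief binding is an inference with little direct evidence, so I need controls. Each guide also gets wells with 2 pmol of a distant guide that recruits the enzyme. I will sequester residual guides with complementary DNA before reverse transcription and read Sanger peak heights as G/(A+G). If editing drops with any partner, I will titrate the dose. Only a drop peculiar to the overlapping pair would make me stagger or redesign.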